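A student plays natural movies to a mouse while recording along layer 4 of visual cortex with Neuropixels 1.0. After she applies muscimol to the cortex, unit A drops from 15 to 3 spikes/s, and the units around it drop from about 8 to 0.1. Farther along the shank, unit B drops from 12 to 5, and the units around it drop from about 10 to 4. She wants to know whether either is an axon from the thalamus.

**1. Which unit is the stronger candidate?**

Unit A is, despite its steeper decline. Dividing the later rate by the earlier one gives 0.2 for A and about 0.01 for its neighbors. Thalamic axons can themselves slow about fivefold when cortex is inactivated, so the clue is activity left over amid near silence. B retains about 0.4, just like its neighbors. That region was poorly silenced, so B cannot be judged.

**2. What should she look for in A's waveform?**

She should average as many as 50,000 raw spikes across the probe, correct channel timing offsets and clip the scale near 5 µV. A fast spike followed by a second peak exceeding 1 ms and 10 channels makes A a putative axon, provided its shape stayed stable through the injection. Narrowness alone is insufficient.

**3. What would settle the matter?**

A's remaining spikes should disappear when she injects tetrodotoxin (100 nL, 100 µM) into the visual thalamus. She should run this check herself, because findings vary among laboratories and no suppression threshold has been validated.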